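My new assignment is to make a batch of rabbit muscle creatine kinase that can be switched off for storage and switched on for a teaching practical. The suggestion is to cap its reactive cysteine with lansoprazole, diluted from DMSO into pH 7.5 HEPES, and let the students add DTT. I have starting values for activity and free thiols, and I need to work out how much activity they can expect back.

I cannot promise any yet. The switch depends on a disulfide, which is what acid-activated lansoprazole makes, and this recipe contains no acid step. Drugs of this family used at neutral pH can leave a cap that reduction will not remove. The likely bond runs from cysteine sulfur to carbon 2 of the benzimidazole, although that rests on indirect evidence and may not apply to creatine kinase.

Before committing the batch, I will inhibit small portions to roughly three quarters, half and one fifth of their starting activity, give each 5 mM DTT, and keep assaying beside an unreduced portion. If the half-active sample stays half active, DTT has only stopped further capping.

I also need Ellman counts in SDS before and after a 15-minute reduction. After spinning, desalting and remeasuring protein, thiols per subunit equal ΔA412/(13,600 × molar subunit concentration) in a 1 cm cell.

Should both readings stay low, I will try acid-activated drug at the same final pH. I will adopt a recipe only when activity and thiols both return.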